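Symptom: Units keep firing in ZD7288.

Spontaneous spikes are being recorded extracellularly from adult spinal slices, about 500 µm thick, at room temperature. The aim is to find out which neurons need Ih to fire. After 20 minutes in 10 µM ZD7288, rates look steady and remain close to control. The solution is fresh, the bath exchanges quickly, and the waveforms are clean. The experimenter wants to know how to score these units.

Likely cause: The measurement may have come before the block was complete. Under these conditions, near-complete block of Ih can require 70–90 minutes, probably in part because the drug reaches deep cells slowly. A neuron can fire steadily through partial block, so even an hour's exposure can make it look resistant.

Remedy:

1. Calibrate the exposure if you can. Voltage-clamp a few neurons at your recording depth, temperature and flow. Apply 1.5-second steps from about −60 to −130 mV, and take Ih as steady-state minus instantaneous current. Plot 1 − I(t)/I(baseline) during drug application and choose a time when it flattens near 1. Otherwise, use the times below.
2. Record a stable baseline during minutes 0–10.
3. Apply 5 µM NBQX and 20 µM picrotoxin during minutes 10–40, taking the control rate from minutes 35–40. Expect this alone to inhibit most irregular dorsal horn units. Omit it only if you want the whole-network effect.
4. Add 10 µM ZD7288 during minutes 40–130, with the synaptic blockers still present. Measure firing during minutes 125–130.
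5. Score a unit as inhibited if it falls to 20% of control or less.
6. Analyze regular units separately. Their interval standard deviation divided by the mean is below 0.5, using burst onsets for bursting cells.
7. Run equally long vehicle recordings to check for rundown, and follow waveforms to catch lost units.

Limits: The 90-minute figure comes from very few neurons, and the error in firing measurements at shorter exposures is unquantified. Recalibrate for thinner or warmer slices, surface cells, other concentrations or other drugs. Tetrodotoxin needs only about half an hour, whereas riluzole block can remain incomplete at an hour. Prolonged ZD7288 can also affect other channels and transmitter release, so silencing supports Ih dependence without proving it.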